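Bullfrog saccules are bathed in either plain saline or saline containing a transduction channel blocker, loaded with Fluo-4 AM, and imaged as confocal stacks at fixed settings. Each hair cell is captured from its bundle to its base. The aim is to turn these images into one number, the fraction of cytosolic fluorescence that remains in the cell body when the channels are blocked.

Start with where the dye goes. An AM ester crosses organelle membranes as well as the plasma membrane. Mitochondria and vesicles crowd beneath the cuticular plate, and this zone holds punctate fluorescence that persists without transduction, even after short room-temperature loading.

Let a region's control signal be C + T, where C is cytosolic and T is trapped. Blocking multiplies only C by r, so the measured ratio is

R = (rC + T)/(C + T) = f + (1 − f)r, where f = T/(C + T).

If f and r are both 0.5, R is 0.75, and half the decrease is hidden. As f approaches 1, the response vanishes. Since f is unknown, choose a region where it is small, making R close to r.

That region is the basal cytoplasm, which still responds, probably because hyperpolarization closes basolateral calcium channels. Box each cell from halfway down to just inside its base, and divide mean intensity by the control mean. Trapping is an inference from chick cells, so check lengthwise profiles in frog and keep every box below the puncta.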